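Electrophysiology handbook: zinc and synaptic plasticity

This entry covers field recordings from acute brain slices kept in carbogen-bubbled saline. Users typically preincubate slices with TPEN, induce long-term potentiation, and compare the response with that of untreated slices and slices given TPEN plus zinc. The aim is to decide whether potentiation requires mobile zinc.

Always include PSP-2 and its copper-loaded form alongside vehicle and TPEN.

1. Establish tolerated doses, because unhealthy slices potentiate poorly.
2. Interleave PSP-2 slices, because this permeant chelator selectively removes Cu(I). In oxygenated saline, TPEN can also strip tightly bound Cu(I), trapping it as Cu(II).
3. Test PSP-2 preloaded with equimolar Cu(I), because an effect that disappears on loading implicates copper. One that persists suggests off-target action.
4. Never name the metal from zinc rescue, because zinc also blocks TPEN's copper capture. Seek support from zinc imaging or transporter manipulation.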